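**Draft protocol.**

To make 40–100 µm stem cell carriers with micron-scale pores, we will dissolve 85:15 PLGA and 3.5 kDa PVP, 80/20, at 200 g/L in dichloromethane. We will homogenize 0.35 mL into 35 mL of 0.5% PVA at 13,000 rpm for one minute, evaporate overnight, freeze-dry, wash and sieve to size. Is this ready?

**Comments.** Fast mixing might suggest undersized carriers, but your sieving removes those.

The draft does, however, adopt near-maximal solidification speed untested, and extreme settings often overshoot the best yield. Likewise, dense Agrobacterium soaks give fewer gene-silenced gourd seedlings than dilute ones, possibly by stressing them. Your 1% oil hardens quickly, perhaps before PVP domains can enlarge, so the carriers will have submicron pores.

Staying below dichloromethane saturation, around 1–1.5% v/v, misses the narrow window. Micron-scale pores need 2–2.5%, and are largely lost from 3%.

1. Raise the oil to 0.7 mL, keeping the bath at 35 mL.
2. Add batches at 1.5%, 2.5% and 3%, since the supporting evidence is slim.
3. Measure pores on several washed particles per batch by SEM, and write the best ratio into the protocol.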